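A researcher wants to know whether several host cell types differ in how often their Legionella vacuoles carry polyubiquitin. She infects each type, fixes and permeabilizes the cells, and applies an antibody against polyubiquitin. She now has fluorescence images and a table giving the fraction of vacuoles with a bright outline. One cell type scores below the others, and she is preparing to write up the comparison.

**Question 1. What must she establish before interpreting the table?**

She must show that rings are detectable in every host. The antibody also recognizes cytosolic polyubiquitin, so bright cells can score falsely low. Replicates, matched uptake, damage markers, and secondary-only controls all leave this possibility open.

She should first compare wild-type bacteria with a translocation-defective dotA mutant in intact cells. Clear separation means that she can score them intact. That is the usual outcome in mouse bone marrow-derived macrophages and U937 cells, where around 55–80% of wild-type vacuoles are positive.

Using the same unsaturated settings throughout, she can measure contrast = (rim mean − adjacent cytosol mean) / cytosol standard deviation, then judge whether a clear ring's excess intensity would show in the brightest host. This local check matters because laboratories disagree over masking in U937, and Drosophila Kc167 remains an open question.

**Question 2. What should she do if cytosol obscures the positive control?**

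She should free the vacuoles before staining, handling every host identically. She gently breaks cells in cold, isotonic buffer without detergent, adding protease inhibitors and a deubiquitinase inhibitor such as N-ethylmaleimide, and monitors breakage microscopically. A slow spin removes nuclei and unbroken cells. She then centrifuges the postnuclear supernatant onto coated coverslips, fixes, and stains.

She selects vacuoles independently of ubiquitin, excludes bare bacteria with a membrane marker, and scores at least 100 per replicate against a dotA-based threshold. Low-background cells should retain their intact score, and dotA should stay negative. The buffer, contrast formula, and handling checks reflect ordinary practice and have not been formally validated.

**Question 3. What can she conclude?**

A difference that disappears after isolation probably came from masking. One that persists calls for examining timing, membrane damage, ubiquitination, and loss of fragile vacuoles. Masking alone provides no correction factor or proof of equal recruitment. Wherever the positive control is obscured, she should write that recruitment could not be reliably assessed in intact cells and avoid calling it reduced.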